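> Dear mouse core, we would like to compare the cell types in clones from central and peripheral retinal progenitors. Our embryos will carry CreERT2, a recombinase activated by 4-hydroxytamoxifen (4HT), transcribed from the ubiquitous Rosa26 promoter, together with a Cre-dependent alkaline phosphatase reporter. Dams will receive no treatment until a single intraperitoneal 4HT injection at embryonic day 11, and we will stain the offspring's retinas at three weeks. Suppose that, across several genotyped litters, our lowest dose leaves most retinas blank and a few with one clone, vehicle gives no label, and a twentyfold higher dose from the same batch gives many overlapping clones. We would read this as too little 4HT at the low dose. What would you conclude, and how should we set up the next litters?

Mostly blank retinas could reflect a low recombination rate or a failure elsewhere in the system. Missing alleles are excluded by genotyping. Inactive drug, an unresponsive reporter and absent CreERT2 in progenitors all conflict with abundant clones from the same batch at the higher dose. Spontaneous recombination is an unlikely source of the rare clones because vehicle gives none. A missed injection could blank one litter, but would hardly explain the same pattern across several.

Simple counting fits the observations. If 80% of retinas are blank and events are independent, the mean is about 0.2 clones per retina, and nearly nine in ten labelled retinas should contain exactly one. Twenty times the dose would give four or five clones if the response were linear. Many overlapping clones suggest a steeper response, which is plausible when a briefly available ligand must activate enough recombinase for several molecules to act together. Interpolation is therefore only approximate, but nothing here requires a different explanation.

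The remaining question is whether to keep the low dose for the sake of certain clonality. At that rate, 100 clones would require about 500 retinas. A mature mouse retina covers roughly 15 square millimetres, so if clones become confusable within about 0.2 mm, any given pair has about a 1% chance of merging. With three clones per retina, only about 2% of clones would be affected, and 100 could be collected from around 35 retinas. Larger clones would raise that error, but a modest increase in labelling still gains far more than it loses. It also places central and peripheral clones in the same animals, under the same exposure.

The proposed reading is very likely correct: the low dose supplies too little 4HT for a useful yield. The next litters should receive about three and six times that dose, still as a single injection at embryonic day 11 with staining at three weeks. Whichever dose gives roughly two to four well-separated clones per retina should then be used for the comparison.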